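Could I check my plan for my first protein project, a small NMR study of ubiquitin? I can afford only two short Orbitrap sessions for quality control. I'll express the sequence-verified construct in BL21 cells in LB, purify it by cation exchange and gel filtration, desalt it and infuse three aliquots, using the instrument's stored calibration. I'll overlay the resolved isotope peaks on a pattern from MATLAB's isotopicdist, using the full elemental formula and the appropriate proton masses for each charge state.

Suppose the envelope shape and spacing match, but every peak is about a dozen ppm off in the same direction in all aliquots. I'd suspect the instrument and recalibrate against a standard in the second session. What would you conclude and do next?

A dozen ppm on ubiquitin is about 0.10 Da, or roughly 0.01 in m/z at charge 10+, which is hard to explain through the protein itself. Oxidation, adducts or a missing residue would shift the mass by many daltons. Deamidation would move the envelope by almost one isotope peak and leave a residual of only about 2 ppm. Unusual isotope abundance would mainly change peak heights, and confusing protons with hydrogen atoms would contribute less than 1 ppm.

Calibration drift is plausible, although 12 ppm is fairly large for a maintained Orbitrap. The three aliquots do not establish it, because they share both the stored calibration and the calculated pattern. That pattern is the other possible source of a uniform offset. The isotopicdist function computes its distribution numerically, and an error in the resulting mass axis, or in how you convert it to m/z, could preserve shape and spacing while displacing every peak. I am not sure that this is happening, but if it were, recalibrating would use your last session and leave the mismatch intact.

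You can separate these explanations at your desk. Unmodified human ubiquitin, C378H629N105O118S, has a monoisotopic mass of about 8559.617 Da. Its monoisotopic 10+ ion falls at m/z 856.969, and the peak five isotopes higher, near the top of the envelope, falls at about 857.470. Any extra residues in your construct will change those values.

I would treat the protein as very probably correct and, before booking the second session, compare both the MATLAB peaks and the measured peaks with that independent calculation. If MATLAB is displaced and the measurements agree, correct the overlay and keep the session. If MATLAB agrees and the measurements remain 12 ppm away, recalibrate against the standard and reinfuse as you planned.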